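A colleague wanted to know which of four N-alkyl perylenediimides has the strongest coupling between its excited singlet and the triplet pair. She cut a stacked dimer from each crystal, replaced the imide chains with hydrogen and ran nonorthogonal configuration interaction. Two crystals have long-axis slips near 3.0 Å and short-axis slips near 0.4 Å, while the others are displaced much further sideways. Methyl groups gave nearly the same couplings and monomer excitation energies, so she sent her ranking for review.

The ranking is not yet supported. With a long slip along the molecule and little sideways displacement, side-chain hydrogens can sit over carbons that carry the neighbour's active orbitals. Such chains can change the coupling up to about twofold at fixed packing. Hydrogen and methyl are both too short to make the contact, so their agreement does not show convergence. Steady monomer energies do not validate an intermolecular quantity either. Since the coupling can move in either direction, no scale factor will repair the order.

She should redo the work as follows.

1. Restore the chains in all four dimers and look for atoms close to the partner's π core.
2. Wherever there is contact, keep the chain through the contacting atoms, using at least ethyl, oriented as in the crystal. Preserve the slips and spacing. This is the essential change.
3. Compute the ground, excited singlet, triplet, cation and anion states of each monomer, starting with CASSCF(8,8).
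4. Mix both charge-transfer configurations into the singlet excitations and, separately, into the triplet pair, which typically raises the coupling about tenfold. Evaluate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H and S are Hamiltonian and overlap elements of the resulting initial and final states. Check both exciton combinations, because the dark one may dominate.
5. For each packing with contacts, compare V against the full substituent at one affordable level. Lengthen the cap if they disagree, then reuse the validated model.
6. Rank only crystals whose differences clearly exceed the remaining truncation error. For rates, compare V² exp(−ΔE/2kT), where ΔE is the triplet-pair energy minus the singlet energy, including dynamic correlation.

Step 5 matters because support for ethyl is limited and computational, and the contact explanation is inferred from geometry. If the sideways-displaced dimers have no contacts, her existing values for them remain reasonable approximations.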